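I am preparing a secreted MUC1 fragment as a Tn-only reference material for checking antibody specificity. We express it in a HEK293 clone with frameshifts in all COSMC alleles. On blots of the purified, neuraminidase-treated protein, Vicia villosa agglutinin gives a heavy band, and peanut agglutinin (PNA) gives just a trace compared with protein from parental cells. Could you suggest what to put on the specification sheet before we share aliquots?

Write "Tn-rich, with strongly reduced Core 1" for now. That trace may be real Core 1, which an antibody could recognize. Your frameshifts leave the synthase, C1GALT1, intact, and COSMC2, once presumed a pseudogene, appears to serve as its inefficient backup chaperone.

1. Produce the fragment in C1GALT1-knockout HEK293 cells to define background.
2. Blot equal amounts of all three preparations after neuraminidase treatment, including no-lectin and galactose-competition controls.
3. Take longer matched exposures. Using unsaturated signals, calculate (COSMC knockout − background) / (parental − background). This gives relative PNA binding, which cannot be read as a percentage of glycans.
4. Disrupt COSMC2 in your producer clone with guides and primers that distinguish it from COSMC. If the band falls to background, COSMC2 is implicated.

The evidence for this backup comes from lectin staining in a few cell lines, so you would need mass spectrometry to establish what your fragment carries. If the reference must lack Core 1, make it in the synthase knockout or the double chaperone knockout, and verify the batch.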